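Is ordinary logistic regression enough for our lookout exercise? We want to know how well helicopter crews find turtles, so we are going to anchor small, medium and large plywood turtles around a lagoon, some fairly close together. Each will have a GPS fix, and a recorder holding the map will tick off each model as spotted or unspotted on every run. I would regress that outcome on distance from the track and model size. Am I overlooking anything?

Yes, logistic regression is enough, and the recorder's map is the reason.

You would have more to check if your only data were sightings whose boundaries the crew chose. In tuna spotting, for instance, the far bands contain fewer sightings but about as many schools and as much biomass as the near ones. With data like those, you inspect the totals before interpreting a slope as missed animals.

Your denominator exists independently of anything the crew says. Whether they describe three neighbouring models as one patch or three turtles, each model ends up with its own tick or blank, and a blank is a true miss.

Code those outcomes as 1 and 0, and use perpendicular distance and size class as predictors. Consider their interaction, since small models may fade from view sooner. Account for repeated runs over the same models with random effects for model and run, and look at binned residuals to check the shape. Then go ahead and use the predicted probabilities as your detection curves for the three model sizes.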